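At the sides of the mouse corpus callosum, a major nerve tract, many astrocytes lack S100B, the marker that labels nearly all of them at its middle. A shift between cell subtypes could therefore pass for cell loss.

I've also been reading about influenza typing. Primers established mostly on bird viruses often draw a blank on European pig samples, probably through mismatches, although another viral gene is readily found. In each case a different form looks like nothing at all, until someone tries a second marker.

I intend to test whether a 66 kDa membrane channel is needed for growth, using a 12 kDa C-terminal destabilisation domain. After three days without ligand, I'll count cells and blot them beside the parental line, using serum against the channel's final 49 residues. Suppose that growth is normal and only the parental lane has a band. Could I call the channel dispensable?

My argument would rest on one detector's silence about a form that it has never been shown to see, and failed recognition is just as silent as real absence. The fusion is my lateral astrocyte, or my pig virus. The cells might grow normally because they still have all their channel.

So I couldn't. Serum against an entire short tail can be wholly blind to a C-terminal fusion, even on a denaturing blot with every residue retained. Dependence on the free end is a plausible but untested reason, and I don't know whether ours behaves this way.

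I'll add tagged cells kept on ligand, and probe a replicate blot with an antibody against the N-terminal region. I'll write "depleted" only if a band near 78 kDa is visible with ligand and falls on withdrawal.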